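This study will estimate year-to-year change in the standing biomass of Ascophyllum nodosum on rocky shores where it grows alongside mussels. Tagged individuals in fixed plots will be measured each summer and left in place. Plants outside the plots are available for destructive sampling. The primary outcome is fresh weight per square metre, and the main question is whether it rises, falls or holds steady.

A quick analysis using the best-fitting predictor, length times maximum circumference squared, could report the arrival and disappearance of mussels as seaweed growth and decline. Trapped animals enlarge the canopy bundle, and freeing shoots from their threads damages the individuals under study.

We therefore specify basal circumference c, taken at fixed tension 2–3 cm above the holdfast, despite its lower calibration precision. Individuals over 10 cm will contribute c and length L, those of 2–10 cm will contribute L, and smaller ones will only be counted.

About 200 outside plants will be measured identically, harvested, cleaned and weighed. We will model ln(mass) against ln(L × c), with L × c² and length alone as comparisons, and fit small plants separately on ln(L). Sites will be pooled only after testing slopes. Predictions will be exponentiated, multiplied by exp(s²/2), where s² is residual variance, summed and divided by plot area.

Because the rationale rests on unquantified field observations, we will record fouling, remeasure a subset and check totals against neighbouring harvested quadrats.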